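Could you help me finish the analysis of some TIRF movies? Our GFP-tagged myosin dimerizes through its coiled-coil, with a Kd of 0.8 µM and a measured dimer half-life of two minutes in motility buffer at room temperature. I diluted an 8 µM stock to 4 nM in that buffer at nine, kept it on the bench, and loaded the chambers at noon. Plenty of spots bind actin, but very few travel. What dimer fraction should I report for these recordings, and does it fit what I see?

Most people would first calculate the equilibrium fraction at the imaging concentration, and that is correct for your recordings.

The calculation can mislead when protein goes directly from a stock well above Kd into the chamber, because existing dimers may not yet have come apart. Your dilution stood for three hours, or ninety measured half-lives. Any excess from the stock was gone long before noon.

1. Put the inputs in the same units. Total chain concentration C is 4 nM and Kd is 800 nM. Confirm that your concentration counts individual chains.
2. Calculate free monomer from M = (Kd/4)(√(1 + 8C/Kd) − 1). This is 200 × (√1.04 − 1), or about 3.96 nM.
3. Calculate the fraction of chains in dimers as f = 1 − M/C. It is about 1%, corresponding to roughly 20 pM dimer.
4. Convert to a particle fraction if you want to compare with spot counts. Each dimer uses two chains, so f/(2 − f) gives about one dimer per two hundred particles in solution. The proportion on actin can differ, since dimers and monomers need not land equally often or stay equally long.
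5. Score the movies as usual. Choose a minimum displacement and duration, apply them to every field, and report runs per actin length per minute.
6. Examine the moving spots for roughly doubled brightness or two bleaching steps. Some true dimers will show only one step because not every GFP fluoresces.
7. Report about 1% as a calculated equilibrium value, together with the buffer, temperature and incubation time. Repeat the calculation at the limits of your Kd estimate to give a range.

If this myosin needs two heads to travel, frequent binding with rare runs fits that estimate. You need no correction for the original stock concentration.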